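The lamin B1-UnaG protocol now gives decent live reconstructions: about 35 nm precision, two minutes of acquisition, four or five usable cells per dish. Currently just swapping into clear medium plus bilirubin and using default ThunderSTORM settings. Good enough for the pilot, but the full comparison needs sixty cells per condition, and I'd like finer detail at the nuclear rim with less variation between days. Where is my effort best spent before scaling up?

Put your effort into the medium first, starting with an oxygen scavenger. UnaG switches off by photo-oxidation, so less oxygen means more photons per blink and better precision, and can also limit light damage. Use phenol-red-free DMEM with 2% glucose and 75 mM HEPES at pH 8, adding 560 µg/mL glucose oxidase and 400 µg/mL catalase just before imaging. Confirm that photon counts rise and your cells keep moving, and skip it if your comparison is oxygen-sensitive.

Standardize the bilirubin too, since it sets the blinking rate and background and is the likeliest source of daily variation. Freeze single-use aliquots of one 1 mM DMSO stock in the dark, dilute just before imaging, and rinse away serum, because albumin binds bilirubin. Spend one session comparing 0.25, 0.5 and 1 µM in the new buffer, and keep whichever gives the most well-separated spots. Hold temperature and measured laser power constant too.

Next, tune the analysis on your existing movies. Enter the true pixel size and camera calibration, since the 35 nm estimate depends on them. Try maximum-likelihood fitting, with multi-emitter fitting if the rim is crowded, then correct drift, merge consecutive detections and reject broad, out-of-focus spots. Compare 20 to 30 second windows, because nuclear movement over two minutes may cost more detail than precision does. Judge improvements by rim width and Fourier ring correlation.

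At the microscope, use inclined illumination and focus lock, always at the nuclear equator. If the comparison doesn't need live cells, fixation removes the movement and allows longer acquisitions.

Then freeze the protocol. You need 12 to 15 dishes per condition, so spread them over at least three independent days, run every condition each day, and treat days as your replicates.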